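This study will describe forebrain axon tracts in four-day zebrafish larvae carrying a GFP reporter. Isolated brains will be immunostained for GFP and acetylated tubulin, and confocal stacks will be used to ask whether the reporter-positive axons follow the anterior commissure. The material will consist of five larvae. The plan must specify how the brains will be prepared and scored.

All five brains will be dissected by hand after our usual paraformaldehyde fixation.

Dissection becomes a burden when a study needs brains in large batches. In that circumstance, larvae can be fixed in 2% trichloroacetic acid, briefly digested with collagenase and swirled so that they break up and release their brains. The yield of that procedure is not established, and adopting it would involve a trial on about ten spare larvae, together with a few dissected siblings for comparison. With five specimens, the trial alone would take more animals and more work than the study itself.

Each brain will therefore be removed with fine forceps, blocked, stained with both antibodies and mounted with the forebrain facing the objective. Imaging settings will be held constant. We will identify the anterior commissure in the tubulin channel, then trace GFP-positive axons through consecutive optical sections. Any damage to the region will be recorded before scoring. For each larva, we will report whether labeled axons enter the commissure and cross the midline, and present all five results individually.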